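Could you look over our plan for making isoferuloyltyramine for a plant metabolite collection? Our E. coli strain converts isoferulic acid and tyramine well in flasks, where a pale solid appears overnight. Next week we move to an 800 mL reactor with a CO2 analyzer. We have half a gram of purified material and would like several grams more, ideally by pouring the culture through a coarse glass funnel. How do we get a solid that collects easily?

Keep the purified material as your HPLC standard and let the culture form its own precipitate. Isoferuloyltyramine can filter well that way. Textbook practice would have you seed, but with its close relative feruloyltyramine, seeding suppresses supersaturation at the cost of a clogged filter. It neither improves the titer nor spares the cells their initial slowdown. That warning rests on little evidence, so time your filtration and measure recovery as a baseline for any later change.

1. Express the enzymes in defined salts medium and hold pH 7 and 22–28 °C.
2. At OD600 50–75, start near 5 mM/h acid with 10% excess tyramine, checking that both are consumed.
3. Allow dissolved product to overshoot and fall without adding anything.
4. Wait out a CO2 dip lasting a few hours. If it persists and substrate accumulates, reduce the feed early in the run or harvest late in it.
5. Vacuum-filter on 16–40 µm sintered glass that same day, because prolonged refrigeration impairs flow.
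6. Wash with 30–50 mL of 2% HCl, dry, and assay a weighed portion and the filtrate.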